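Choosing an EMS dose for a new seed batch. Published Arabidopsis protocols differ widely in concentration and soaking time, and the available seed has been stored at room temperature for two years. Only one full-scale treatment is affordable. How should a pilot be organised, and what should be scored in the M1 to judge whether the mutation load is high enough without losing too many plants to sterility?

I'd pilot 0, 0.1, 0.2, 0.3 and 0.4% EMS (v/v) at one fixed time, about 12 hours at room temperature, and expect to choose 0.2 or 0.3%. First, test germination on 100 untreated, stratified seeds. Two-year-old seed is often fine if kept dry, but below about 80 to 85% germination I'd bulk fresh seed before spending the treatment.

Use 200 to 300 seeds per dose, imbibed at 4°C for two to four days. Keep the buffer, seed-to-volume ratio, rocking and EMS bottle the same as for the full run. Work in a fume hood, wash the seed ten or more times, and inactivate waste with sodium thiosulfate and NaOH according to your local procedure. Suspending the seed in 0.1% agar makes even sowing easy.

Score germination and survival at two weeks, then the proportion of plants with pale or white leaf sectors. Sectors on roughly one to a few percent are reassuring, but counts that low are too noisy to choose a dose by. The better measure is Müller's embryo test. Open two or three nearly full-grown green siliques on the main stem of about 50 plants per dose, and record those segregating white or aborted embryos. Count unfertilised ovules and short, empty siliques separately as sterility, always against the untreated control.

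Choose the highest dose that keeps survival at about three quarters of the control or better and leaves most plants setting useful seed. Embryo defects should be common, as a rough guide in a third to a half of plants. If two doses look similar, take the lower, since it leaves fewer background mutations. If all are weak, suspect hydrolysed EMS.

Allow about two months. If time permits, sow some pilot M2 and look for albino seedlings as confirmation. Then scale up the M1 to cover the measured losses, and harvest it in small, separate pools.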